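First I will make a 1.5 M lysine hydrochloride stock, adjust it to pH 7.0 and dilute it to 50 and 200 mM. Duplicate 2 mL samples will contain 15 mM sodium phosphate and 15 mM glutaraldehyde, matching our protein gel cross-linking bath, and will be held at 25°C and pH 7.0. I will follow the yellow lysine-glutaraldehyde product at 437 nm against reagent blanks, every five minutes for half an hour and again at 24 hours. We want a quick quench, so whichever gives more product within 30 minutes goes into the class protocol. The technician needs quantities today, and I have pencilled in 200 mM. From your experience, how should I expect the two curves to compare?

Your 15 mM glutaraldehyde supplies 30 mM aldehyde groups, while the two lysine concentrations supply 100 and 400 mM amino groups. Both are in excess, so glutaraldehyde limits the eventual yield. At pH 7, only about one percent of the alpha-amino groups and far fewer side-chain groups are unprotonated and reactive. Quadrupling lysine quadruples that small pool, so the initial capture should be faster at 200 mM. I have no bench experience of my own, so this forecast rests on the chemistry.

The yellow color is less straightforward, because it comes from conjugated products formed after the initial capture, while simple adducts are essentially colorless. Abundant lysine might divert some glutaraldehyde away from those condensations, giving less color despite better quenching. Equally, amines can promote those condensations, so the same chemistry supports either order for the color. Does anything else differ between your tubes? Each lysine arrives with a chloride, making the stronger sample much saltier in such a dilute buffer.

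That is as far as deduction takes me, and the outcome comes only from limited experimental evidence. With 15 mM glutaraldehyde at neutral pH, raising lysine hydrochloride from 50 to 200 mM tends to slow yellowing, even though plenty of product appears by the next day. The accompanying salt probably explains it, but this is not firmly established. A tube of 50 mM lysine hydrochloride with 150 mM NaCl would test the idea cheaply.

Change your pencilled figure to 50 mM, or 67 µL of stock in each 2 mL, as I think it will probably give more product within half an hour. Because color is an indirect measure of capture and the quench may be incomplete by then, have the class wash the gels afterward.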